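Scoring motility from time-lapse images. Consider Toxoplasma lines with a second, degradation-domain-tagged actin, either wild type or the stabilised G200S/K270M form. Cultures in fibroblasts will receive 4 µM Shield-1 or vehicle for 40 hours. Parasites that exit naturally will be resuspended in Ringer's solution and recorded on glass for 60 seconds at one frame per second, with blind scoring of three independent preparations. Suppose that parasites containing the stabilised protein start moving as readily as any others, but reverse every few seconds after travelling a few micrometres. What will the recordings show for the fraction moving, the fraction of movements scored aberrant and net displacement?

Picture a parasite spending 40 hours dividing while stabilised actin accumulates. It could acquire secondary defects in organelle positioning or secretion that affect gliding. To dominate your result, these would have to cause repeated reversals while sparing initiation. General deterioration would more likely give sluggish or immobile parasites, so altered filament behaviour is the simpler explanation. A shorter induction could test directness, but either route gives the same scores. Tagged wild-type actin with Shield-1 controls for prolonged ligand exposure and extra protein.

The parasite then exits, moves into Ringer's solution and settles on glass. If Shield-1 is absent, the tagged actin starts to become unstable, but its loss generally takes hours, so little should disappear during prompt handling and a one-minute recording. Keep the wait short and matched, which also limits extracellular ageing.

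Once gliding, it travels a few micrometres and turns back every few seconds. One frame per second gives several images per run, over distances that are easily resolved. You may miss the briefest reversals, but should readily distinguish shuttling from immobility.

Expect the fraction moving to be similar across all four conditions, provided any clear translocation counts as movement. The fraction of movements scored aberrant should rise sharply only in G200S/K270M with Shield-1. Its net displacement should be much lower than that of productively gliding controls, probably a few micrometres, because successive runs largely cancel. Record path length too, since normal circling and twirling also give little net displacement.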